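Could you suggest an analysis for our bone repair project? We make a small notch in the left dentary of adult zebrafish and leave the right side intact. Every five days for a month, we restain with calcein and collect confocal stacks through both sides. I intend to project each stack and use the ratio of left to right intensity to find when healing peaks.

Your stacks record dye entering two tissues: bone, and the dead keratin caps of breeding tubercles in the overlying skin. A cluster that sheds goes dark within a day and stains again 7–14 days later. Since one side can shed alone, your ratio could show a false healing peak.

Open each stack in orthogonal views, find the superficial hollow cones, and mask the epidermis before projecting. Then compare matching bone regions, preferably clear of tubercles. This correction is inferred from anatomy, so check the label's location in endpoint cryosections.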